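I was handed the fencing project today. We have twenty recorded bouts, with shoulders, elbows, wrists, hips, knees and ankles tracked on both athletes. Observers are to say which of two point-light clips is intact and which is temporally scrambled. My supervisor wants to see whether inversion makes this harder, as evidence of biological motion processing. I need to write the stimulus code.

My first instinct is to slide each arm or leg in time as one piece, since that feels like a test of whole-body perception. But I should expect nearly equal upright and inverted thresholds from that. A fencer with coherent limbs probably still passes for a person, so flipping hurts both clips alike. I need shoulder, elbow and wrist to disagree, and likewise hip, knee and ankle.

I'll draw three offsets from −kS/2 to +kS/2, with k as strength and S at 1.5 seconds, and deal those same three out randomly within each limb. All figures get three random limbs and no head, and the two clips come from independently selected moments. To discourage dot tracking, I'll light half the trajectories, with staggered 120 millisecond lifetimes.

Each orientation gets its own staircase, with both clips turned together. I expect k at 75 percent correct to be about twice as large inverted. That expectation rests on little beyond fighting displays, so I'll check it alongside a matched control giving each limb a single offset from the trio.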